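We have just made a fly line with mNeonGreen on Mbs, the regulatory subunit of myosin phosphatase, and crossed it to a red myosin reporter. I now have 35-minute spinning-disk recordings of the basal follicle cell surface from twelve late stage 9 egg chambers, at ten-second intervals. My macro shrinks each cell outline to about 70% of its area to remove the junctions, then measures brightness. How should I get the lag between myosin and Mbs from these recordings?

Change the mask first. Mbs moves toward accumulating myosin with little change in its cell-wide basal amount, and your mask includes both the destination and much of the source. With even depletion, the surviving amplitude fraction is p(1 − f)/[f(1 − p)]. A patch occupying p = 0.2 of the cell, inside your f = 0.7 mask, keeps only about a tenth.

Have the macro register cells by centroid and average the red channel over time. From that image alone, anchor a small box within the half-maximum boundary of the brightest medial patch. The ideal size is unsettled, so test a few and consistently use the smallest whose lag is stable.

Collect bleach-corrected, mean-normalized traces from the box and the untrimmed outline. Your lag is where corr[myosin(t), Mbs(t + τ)] peaks for the box, and a positive τ puts Mbs behind myosin. Plot the whole-cell trace alongside it, since local pulses with a level total support redistribution. Finally, run an inert fluorophore through the same macro to see whether contraction or focus changes mimic the signal.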